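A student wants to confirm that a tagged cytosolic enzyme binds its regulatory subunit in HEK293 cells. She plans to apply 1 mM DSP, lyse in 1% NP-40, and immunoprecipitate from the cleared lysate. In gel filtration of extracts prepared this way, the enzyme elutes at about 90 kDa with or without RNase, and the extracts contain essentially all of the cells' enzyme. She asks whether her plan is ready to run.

**When does a standard DSP dose cause trouble?**

Baits in large RNA-protein assemblies, such as FMRP, can become insoluble and be lost in the clearing spin. They may need about 10 µM, roughly a hundredfold less than usual.

**Does that apply to this enzyme?**

It does not. The enzyme belongs to a small, RNA-independent complex and remains in the extract after treatment.

**How should she proceed?**

She should use 1 mM as planned, quench with Tris, and blot the immunoprecipitate for the subunit alongside her usual untagged and uncrosslinked controls.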